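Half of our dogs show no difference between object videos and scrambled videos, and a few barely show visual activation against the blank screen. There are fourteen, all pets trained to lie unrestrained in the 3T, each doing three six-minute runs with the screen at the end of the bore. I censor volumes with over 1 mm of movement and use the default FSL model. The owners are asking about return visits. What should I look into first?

Check first whether the dogs are watching, since weak activation against blank suggests they aren't. I'd work in this order:

1. Look for closed eyes or a blocked view. Review any eye video and check the screen from dog eye height. On return visits, film the eyes and use three-minute runs with rewards between.
2. Refit with a canine response function peaking around three to four seconds, because FSL's human default peaks later. Check registration to a dog template too.
3. Count surviving volumes per condition, add motion regressors, and repeat runs losing over about a third.

Invite two weak responders and one good one back before booking everyone. If attentive dogs show visual activation but no object preference, collect more runs and use individual regions of interest, as that contrast is subtler.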